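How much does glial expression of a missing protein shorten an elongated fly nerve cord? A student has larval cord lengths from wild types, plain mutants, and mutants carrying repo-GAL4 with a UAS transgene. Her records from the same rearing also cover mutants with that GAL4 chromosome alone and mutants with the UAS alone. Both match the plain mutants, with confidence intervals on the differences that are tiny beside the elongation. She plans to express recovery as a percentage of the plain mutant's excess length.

The calculation follows from building up the rescue genotype one component at a time. The mutation takes mean length from the wild-type value W to M. Adding the driver takes it to D, and adding the transgene takes it to R. Shortening due to the transgene is D − R, which can be written as

D − R = (M − R) + (D − M).

The student's numerator, M − R, omits the last term. That omission is serious when the driver modifies the phenotype. Since repo-GAL4 is a lethal insertion in a gene required for glial differentiation, and can worsen elongation in a mutant, D − M cannot simply be assumed to vanish. A large positive value would hide rescue.

Her records, however, already measure that term. Mutants with this driver chromosome agree with plain mutants within a narrow interval, so D − M is negligible in her stocks. The UAS alone also leaves length unchanged.

Substituting M for D in (D − R)/(D − W) gives her intended formula. She should calculate 100 × (M − R)/(M − W) and report it alongside M − R and its confidence interval.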